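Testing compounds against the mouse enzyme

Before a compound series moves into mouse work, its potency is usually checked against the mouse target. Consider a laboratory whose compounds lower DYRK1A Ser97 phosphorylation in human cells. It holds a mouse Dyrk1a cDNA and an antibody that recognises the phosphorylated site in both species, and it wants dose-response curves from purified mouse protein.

The preparation of the kinase decides whether there will be any reaction to inhibit. Ser97 is autophosphorylated during folding, and dephosphorylated mature enzyme does not appreciably restore it. Wild type made in the cold also gains nothing from ATP, probably because it lacks a prerequisite tyrosine phosphorylation.

Combine cold expression with a mimic of that prerequisite. Check the isoform's numbering, then change activation-loop Tyr319 to glutamate or aspartate. Preserve Tyr321, where either change causes aggregation. Express the mutant, with N-terminal GST and C-terminal Twin-Strep tags, from a cold-shock vector in E. coli at 6 °C, using 1 mM IPTG for 24 hours. Purify cold on Strep-Tactin and then glutathione resin, leaving the protein bound and omitting phosphatase.

Transfer between species should be verified. Incubate mutant and wild type for two hours at 37 °C with and without 100 µM ATP. Only the mutant should gain p-Ser97, although both should phosphorylate a peptide similarly. Then titrate compounds before ATP addition, and plot (compound − no ATP)/(vehicle − no ATP). Confirm hits on wild-type mouse kinase by dosing cells before inducing its expression.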